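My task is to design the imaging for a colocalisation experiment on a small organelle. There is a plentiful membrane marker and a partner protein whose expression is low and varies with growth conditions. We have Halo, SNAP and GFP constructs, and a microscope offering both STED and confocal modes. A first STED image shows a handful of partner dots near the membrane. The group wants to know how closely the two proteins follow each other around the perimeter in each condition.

I should give Halo and STED to the marker, and measure the partner as a GFP fusion in confocal mode. Halo generally labels more densely than SNAP, so it should provide the best outline.

Using STED for both is tempting, but a handful of dots mostly tells me which molecules caught a dye and yielded photons. That can confirm location without supporting correlation. The arithmetic is observed r ≈ true r × √(q1 × q2), each q being the genuine fraction of profile variance. Fractions of 0.9 and 0.1 would leave under a third of the true correlation, and changing expression would change that loss.

My pilot will use the lowest-expressing condition, since the preference for GFP comes from signal quality and not a measured bias. I would only adopt dual STED if both profiles proved well labelled and reproducible.

For the main run, I will take GFP first, verify registration, and trace size-matched organelles in STED. Each gets a Pearson's r, a circular-shift comparison and a partner intensity, with contacts examined separately. The answer will hold at roughly 250 nm resolution.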